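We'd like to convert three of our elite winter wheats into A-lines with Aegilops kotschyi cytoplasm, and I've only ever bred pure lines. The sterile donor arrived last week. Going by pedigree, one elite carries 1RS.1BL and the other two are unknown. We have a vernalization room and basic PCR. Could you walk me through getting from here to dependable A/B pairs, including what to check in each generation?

Backcross each elite as the male onto the sterile donor, but first establish that it maintains sterility. The main kotschyi restorer, Rfv1, is on 1BS, so 1RS.1BL wheats usually maintain, while nearly all with a normal 1B restore at least partly. The original elite becomes your B-line.

1. Test about ten plants per elite, plus the donor, with a rye marker and a 1BS marker such as Glu-B3. You want rye present and 1BS absent, since rye alone could mean a heterozygote or 1RS.1AL.
2. Vernalize seedlings for eight weeks at about 4°C, staggering the males two weeks either side of the females.
3. Bag donor ears before flowering and pollinate four or five per elite when the florets gape. No emasculation is needed. Keep the donor going with its own maintainer.
4. Grow 10 to 15 plants per F1. Check anthers, stain pollen with iodine and count seed on two bagged ears each. Appreciable set means restoration, while essentially no seed means you can proceed if the elite lacks 1BS. If it has 1BS, treat a sterile F1 as provisional, because its restorer may still work and fertility can return in BC1.
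5. Backcross to BC5 or BC6, growing about 20 plants each time and choosing fully sterile ones resembling the elite. Always leave bagged, unpollinated ears, because minor restorers can show up as the elite background accumulates.
6. In every generation, check germination and discard haploids and twins, which this cytoplasm can induce with 1RS.1BL. Cross as numbered plant pairs, selfing each male under a bag, so you can drop poor families.
7. Test finished pairs at two or more sites, bagging about 100 ears per A-line. Look for virtually no selfed seed, good set with B pollen, and matching height and heading.
8. Multiply A beside B in isolation, rogue pollen shedders from the A rows, and harvest separately.

Allow about four years at two generations annually, plus field testing.

If an elite restores, first backcross 1RS.1BL or a 1BS with the restorer removed into it in normal cytoplasm. That adds years, and the rye arm can hurt dough quality, so it is often better used as a male parent.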